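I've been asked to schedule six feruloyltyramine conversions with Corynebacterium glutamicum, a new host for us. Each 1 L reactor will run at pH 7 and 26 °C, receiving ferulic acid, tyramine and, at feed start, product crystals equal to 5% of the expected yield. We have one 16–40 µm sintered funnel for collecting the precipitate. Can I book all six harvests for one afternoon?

The timetable assumes quick drainage, yet the recipe intervenes in how the solid forms. Giving a precipitate many places to grow can leave it finely divided, and a fine cake drains slowly however tidy the concentration curve looks.

Here the starting crystals offer those places. In E. coli cultures, limited evidence says that seeding this product, pure or crude, removes the supersaturation spike but clogs the filter, while neither preventing the respiratory dip nor adding titer. Particle size is only a proposed reason, and I can merely suspect the same with our host. If it holds, my afternoon is a serious underestimate. Refrigerating the queue could compound the delay, since the E. coli broth filters badly after more than two days at 4 °C.

Before booking, I'll run one reactor without crystals, letting the product overshoot and nucleate by itself, beside one with them. I'll follow off-gas CO2, because this host may not recover as E. coli does, then filter equal volumes fresh and record time and recovery. If the effect carries over, the unseeded broth should drain faster. Provided it filters well and the cells recover, all six will go unseeded, staggered by that filtration time so each is filtered on its harvest day.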